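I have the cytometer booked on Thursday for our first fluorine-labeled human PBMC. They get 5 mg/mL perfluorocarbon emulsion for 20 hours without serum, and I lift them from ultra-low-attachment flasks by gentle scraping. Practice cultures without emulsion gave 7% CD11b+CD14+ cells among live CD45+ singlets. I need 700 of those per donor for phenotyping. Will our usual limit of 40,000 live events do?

Probably not. After labeling, expect as little as 5–12% of your practice frequency, or about 0.35–0.8%, even with that harvest and normal viability. Your limit might capture only 140 monocytes.

Allow 700 / (0.07 × 0.05) = 200,000 live events, stain extra to cover dead cells and processing losses, and stop on 700 monocytes. Run an unlabeled partner for every donor and compare absolute monocyte yields as a distinct quality check. The factor is provisional, so afterward set it slightly below your lowest labeled-to-unlabeled ratio.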